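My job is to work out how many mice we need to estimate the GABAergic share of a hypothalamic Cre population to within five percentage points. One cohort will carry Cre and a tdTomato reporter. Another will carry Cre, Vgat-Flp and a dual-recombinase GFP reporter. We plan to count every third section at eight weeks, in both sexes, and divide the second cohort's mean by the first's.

Before calculating anything, I notice that no animal supplies both terms of this ratio, and each term has its own reporter. Replication narrows the scatter around such a ratio, but can't show that one set sits inside the other. If it doesn't, more samples just make a misleading number more precise.

Should the GFP reporter reveal neurons that tdTomato misses, they would bias our share upwards, possibly by far more than five points. I'd have budgeted a colony for an interval around the wrong value.

Fly flip-out intersections can apparently label many cells beyond the counted parent. Since the cause is unknown, I can only suspect the same in mice, but our ratio is unjustified while nesting is untested. Animals carrying both drivers and both reporters should settle that, with green-only cells marking any outsiders.

For the share itself, I'll propose a small pilot in the Cre/tdTomato mice, with in situ hybridisation for Vgat. Each mouse will give one fraction: Vgat-positive tdTomato cells over all tdTomato cells. I'll use the standard deviation between mice to choose a number that gives a 95% confidence interval of five points either side, and schedule the breeding from that.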